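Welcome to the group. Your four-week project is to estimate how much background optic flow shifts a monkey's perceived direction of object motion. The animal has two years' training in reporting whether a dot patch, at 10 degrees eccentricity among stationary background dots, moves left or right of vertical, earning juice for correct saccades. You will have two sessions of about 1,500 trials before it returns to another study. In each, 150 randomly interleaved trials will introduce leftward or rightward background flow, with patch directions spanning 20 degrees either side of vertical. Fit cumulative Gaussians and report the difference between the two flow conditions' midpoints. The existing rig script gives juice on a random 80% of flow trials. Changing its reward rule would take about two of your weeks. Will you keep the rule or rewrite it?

The worry with random juice is that the monkey could learn that his answer doesn't matter when the background moves, and start guessing. So what would he have to learn from? Nine trials in ten are his familiar task, where accuracy still pays. On the tenth, unpredictably, the background moves, he makes a saccade practiced for two years, and he usually gets juice. An 80% rate is probably close to what he normally earns near threshold.

The flow is conspicuous, so it could become a cue, and an unrewarded easy trial might surprise him. But he gets only 300 flow trials altogether, about 60 of them unrewarded, and no alternative strategy earns more. Over months I would worry about his reports drifting. Over two sessions, his trained habit should dominate.

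Would another rule be better? Rewarding the true screen direction would penalize him precisely when flow shifts his percept across vertical, teaching him to cancel the effect you want measured. Rewarding a shifted boundary would build in an assumed answer. Rewarding every flow trial would remove the surprises, but his choice still wouldn't matter. The existing rule favors neither direction, and a general side bias should largely cancel in the difference between midpoints.

That leaves the fits. About 150 trials per flow direction is modest, but assuming a psychometric standard deviation of 5 to 10 degrees, the difference should have a standard error of roughly two degrees. A very large shift could approach the edge of the tested range, but rewriting the reward rule would improve neither range nor trial count, and would consume half my project.

I'll keep the rule and run both sessions as planned. I'm confident it is the right choice for an exposure this short.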